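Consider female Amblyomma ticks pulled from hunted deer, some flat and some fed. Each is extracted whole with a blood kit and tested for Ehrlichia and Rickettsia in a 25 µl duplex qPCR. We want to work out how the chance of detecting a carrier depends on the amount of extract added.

Sampling v from eluate V containing N copies captures target with probability 1 − exp(−Nv/V). However, host-collected ticks, even flat ones, can block a target completely. If a fraction f(v) is blocked, detection becomes roughly [1 − f(v)][1 − exp(−Nv/V)]. Once capture saturates, more extract only risks raising f. Surviving curves look normal, so finding f requires counting failures. Start at 2 µl, spike both targets into 40–50 negative extracts from these ticks, and require zero failures for each, going lower otherwise. Evidence is mixed and comes from Ixodes, making this check necessary.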